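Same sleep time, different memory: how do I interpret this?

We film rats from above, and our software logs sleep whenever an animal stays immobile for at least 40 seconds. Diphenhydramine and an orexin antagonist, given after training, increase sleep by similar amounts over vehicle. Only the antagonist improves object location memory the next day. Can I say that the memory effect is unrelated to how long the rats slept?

You can't say that yet. A sedating antihistamine can leave a rat motionless but awake, which your camera logs as sleep. That error can differ between drugs and survives vehicle subtraction, so the antagonist group may really have slept longer.

Check its size in your setup by pairing video with EEG/EMG under every treatment, keeping doses and timing unchanged. Bias is video sleep minus EEG sleep, and true gain = video gain − (drug bias − vehicle bias). Duration remains a possible explanation until confidence intervals for EEG total and NREM sleep exclude between-drug differences substantial relative to the gain.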